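Unfolding curves are meant to measure a protein's stability. The usual fit allows just two states, folded and unfolded. When a modification steadies one floppy helix, this fit can greatly exaggerate the overall gain, probably because separate transitions blur together. A model given too few categories hides the missing ones inside its estimates.

Exercise

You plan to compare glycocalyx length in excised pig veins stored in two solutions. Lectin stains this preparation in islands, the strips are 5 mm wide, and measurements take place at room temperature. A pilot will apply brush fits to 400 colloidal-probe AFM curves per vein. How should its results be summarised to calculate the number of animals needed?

Solution

The analysis admits one kind of surface, so any second kind will be disguised as odd values of the first. Unstained gaps correspond to the overlooked helix transition. In mouse arteries, bare sites return spurious short lengths and high moduli. Suspect that here too: pooled lengths would run low, and their variance would partly reflect coverage.

Unlike merged unfolding transitions, these sites give separate curves, so classify them before summarising. Fit a two-component Gaussian mixture to log length and log modulus near maximum load. If the split is real, labels should form patches, and partial hyaluronidase digestion should move curves into the short, stiff cluster without much shifting either centre. If so, calculate animal numbers separately for covered fraction and for length, taking length only from the long, soft cluster.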